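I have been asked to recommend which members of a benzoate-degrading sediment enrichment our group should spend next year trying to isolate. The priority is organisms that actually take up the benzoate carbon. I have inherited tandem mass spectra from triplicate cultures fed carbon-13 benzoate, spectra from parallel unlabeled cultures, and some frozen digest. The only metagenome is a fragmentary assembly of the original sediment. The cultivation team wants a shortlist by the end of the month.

These spectra arise when peptides break into incomplete series of fragments. Without suitable genomes I must predict sequences de novo, and gaps in those series leave room for wrong answers of identical mass. Such answers are fitted to my data, so they can defeat the true peptide as well as the decoys. A real benzoate consumer could drop off my shortlist, and striking out bad hits would not return it. I need to exclude the competitors before searching.

First, I will run Casanovo on the unlabeled cultures. Prediction tolerates about 5% carbon-13, but I should expect failure at 25% or more, so heavy material alone would be unusable. Heavily labeled digests will be remeasured mixed equally with unlabeled peptides to supply reference identifications.

Second, I will pool predictions and retain scores above 0.99. This is the decisive step, as it can rescue more true peptides than it costs.

Third, I will search them uncleaved in MS-GF+ at a 1% false discovery rate and obtain incorporation from MetaProSIP.

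Fourth, I will redo the whole search at other cutoffs, say 0.95 and 0.995, and examine reassigned spectra. Counting surviving hits would show only losses. The winning cutoff gives the most labeled peptides present in at least two samples and matching plausible reference organisms. Experience with 0.99 is limited to fairly simple communities, so this check matters.

Fifth, I will add tryptic peptides from an absent organism to the database and estimate the false discovery proportion as E(1 + 1/r)/(T + E). Here E and T count foreign and target peptides identified, and r is the database's foreign-to-target ratio. I am aiming for about 1%. Nearly correct variants escape this test, so I will also monitor the fraction matching no reference.

Finally, I will assign lowest common ancestors, treating leucine and isoleucine alike, and shortlist labeled taxa supported by three replicated peptides. Unassigned labeled peptides and surprising taxa get similarity searches. My recommendation will warn that rare consumers may have been missed.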